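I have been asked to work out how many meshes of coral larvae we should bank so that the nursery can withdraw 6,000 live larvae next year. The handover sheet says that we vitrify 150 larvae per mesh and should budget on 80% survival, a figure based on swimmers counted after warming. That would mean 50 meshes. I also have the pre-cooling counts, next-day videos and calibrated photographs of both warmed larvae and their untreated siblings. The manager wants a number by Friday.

My whole estimate rests on that 80%, so what was actually counted? Vitrified larvae can apparently break into pieces that swim and look normal. Even with perfect loading counts, I could be promising the same animal several times. Glancing at the pictures won't settle it, since a third of the volume still gives about 70% of the length.

First I'll rescore the 24-hour videos, accepting only forward swimmers shaped like the siblings. Then I'll fit ellipses to about 100 randomly chosen swimmers and 100 siblings of the same age. Volume is (4/3)πb²c, with b half the long axis and c half the short one.

If the histograms and medians agree, I can budget from my recount. If the warmed group is much smaller, 50 meshes is only a minimum, and supplying 6,000 whole-larva equivalents might take two or three times as many. I'd send the swimmer yield with the median volume ratio and ask for cryoprotectant-only controls to check for shrinkage.

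Small swimmers might still serve the nursery, but we'd have to test their settlement before relying on them.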